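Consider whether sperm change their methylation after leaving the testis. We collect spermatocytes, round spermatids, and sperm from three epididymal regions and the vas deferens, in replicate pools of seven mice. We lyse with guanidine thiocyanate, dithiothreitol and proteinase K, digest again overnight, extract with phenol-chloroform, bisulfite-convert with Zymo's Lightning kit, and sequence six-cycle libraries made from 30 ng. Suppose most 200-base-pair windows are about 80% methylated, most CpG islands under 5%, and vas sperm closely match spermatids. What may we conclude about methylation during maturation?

Your lysis matters because protamine left on sperm DNA could shield it from bisulfite, making unconverted cytosines look methylated. However, DTT breaks the disulfides, guanidine and two digestions remove the protein, and phenol-chloroform clears the remainder without altering methyl groups. Your islands also provide an internal check: readings below 5% limit general conversion failure to a few percent, far too little to create 80% methylation or conceal a large change. Non-CpG cytosines can confirm that for each sample.

Bisulfite also fragments DNA, and PCR can favour some fragments, but 30 ng is roughly 10,000 haploid genomes and six cycles adds little bias. The chemistry reads hydroxymethylcytosine as methylated too, although that mark is scarce enough in sperm that it is unlikely to conceal broad remodelling.

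You may conclude that the CpG methylation pattern is largely the same in vas sperm as in round spermatids, with a highly methylated genome, mostly unmethylated islands and no substantial net remodelling during maturation. This applies to the windows you covered and leaves room for changes at individual sites or in a small minority of sperm. If the three epididymal samples also match, you can say that the pattern stays stable throughout transit.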